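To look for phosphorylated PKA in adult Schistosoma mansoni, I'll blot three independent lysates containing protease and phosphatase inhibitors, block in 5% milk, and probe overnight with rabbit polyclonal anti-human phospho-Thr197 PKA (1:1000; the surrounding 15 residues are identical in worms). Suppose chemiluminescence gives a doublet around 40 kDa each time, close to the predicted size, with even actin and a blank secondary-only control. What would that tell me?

Suppose the doublet were later found not to be phosphorylated PKA. Even actin would have shown only equal loading, and the blank control only that the secondary antibody was clean. The unseen step would be what the primary antibody bound.

One possibility is an unrelated protein, or another kinase with a similar activation loop. To overturn the reading, it would have to supply essentially all the signal at the size expected for PKA, while the real target, carrying an identical 15-residue sequence, went undetected. That is unlikely. Cross-reaction accounting for one of the two bands is harder to exclude, although catalytic subunit isoforms or differently modified forms readily explain a doublet.

A second possibility is binding to unphosphorylated PKA. Phosphosite antibodies are normally purified to minimise this. More importantly, this threonine is phosphorylated as the catalytic subunit matures and is quite resistant to removal, so much of the PKA in an inhibitor-protected lysate should carry the phosphate. For detection to be false, nearly all of it would have to lack the modification and the antibody would also have to be poorly selective. Milk is a smaller concern, since its phosphoproteins tend to raise background or weaken signal and would not create a reproducible, discrete doublet.

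The result would therefore be good evidence that adult worms contain PKA catalytic subunit phosphorylated at the site equivalent to human Thr197, possibly in two forms. Loss of signal after lambda phosphatase treatment would be a useful confirmation, particularly before comparing intensities between treatments. The blot would not establish the identity of each band, the fraction phosphorylated or the level of kinase activity, because phosphorylated catalytic subunits can still be held inactive by regulatory subunits until cAMP rises.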